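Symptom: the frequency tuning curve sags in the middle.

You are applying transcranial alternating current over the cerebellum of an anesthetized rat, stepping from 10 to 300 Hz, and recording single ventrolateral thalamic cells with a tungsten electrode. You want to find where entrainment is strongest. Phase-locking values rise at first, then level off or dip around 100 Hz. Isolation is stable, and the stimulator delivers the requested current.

**Likely cause:** The cells may be locking to both halves of the cycle. In this preparation, two opposite firing phases are common at roughly 80–125 Hz, near the strongest entrainment. Their vectors subtract, so a 2:1 split leaves a third of the usual score and an even split leaves almost nothing.

**Fix:** View each cell's phase histograms across the whole sweep, since their shape changes with frequency. At every step, supplement PLV1 = |mean(exp(iθ))| with PLV2 = |mean(exp(2iθ))|, where θ is spike phase. Peaks at 40° and 220° both land on 80° after doubling. Count the cell as entrained if the higher value clears a conservative 4.2/√N, with N the spike count. Replot both tuning curves, along with the share of responders whose PLV2 beats PLV1. If PLV2 is high where PLV1 sags, cancellation is the likely explanation.

**Confirm:** Remove stimulus harmonics with a moving cycle-averaged template, and check that spikes remain detectable at both current extremes. Plot each peak's unwrapped phase in radians against frequency in hertz. The slope divided by 2π should imply a delay of around 5 ms.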